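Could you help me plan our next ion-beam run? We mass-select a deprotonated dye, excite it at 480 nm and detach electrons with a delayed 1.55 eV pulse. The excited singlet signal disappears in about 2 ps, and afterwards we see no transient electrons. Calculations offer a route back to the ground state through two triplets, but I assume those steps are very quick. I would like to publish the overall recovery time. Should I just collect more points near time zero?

Hold off on calling that a recovery time, because your signal would also disappear if the anions entered a state you cannot detect. Photodetachment follows the same preference as ionization: the excited electron leaves and the hole stays. Your final states are simply those of the neutral radical.

Calculate the dominant configuration of the singlet and of each triplet, noting any triplet with no low-lying singlet analogue. Remove the excited electron to find its matching radical state. At each excited anion's geometry, evaluate the electron energy, eKE ≈ 1.55 eV − [E(matching radical) − E(excited anion)]. A result near or below zero means that a slow intermediate could be invisible, and extra delay points would not help.

For any such state, spend the run on a probe energetic enough to clear that threshold comfortably. Keep the 480 nm pump, examine high binding energies, and scan through the picosecond range and beyond. Fit separate bands with sequential kinetics convolved with your instrument response, looking for paired decays and rises. Hidden population remains a hypothesis until you observe it.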